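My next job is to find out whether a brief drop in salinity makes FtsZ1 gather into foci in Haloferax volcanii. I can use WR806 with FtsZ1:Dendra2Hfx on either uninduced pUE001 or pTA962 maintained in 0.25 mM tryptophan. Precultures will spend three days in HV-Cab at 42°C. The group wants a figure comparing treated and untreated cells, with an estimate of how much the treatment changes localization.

The natural first move is to count foci-positive cells in both precultures, see little difference, and take the brighter strain. That would leave my untreated control full of the very feature I want to detect. Even after 18 hours of induced regrowth, roughly half of pTA962 cells have foci.

The similar starting counts conceal a large difference. Uninduced pUE001 gives multiple small spots, around tenfold fainter than the lone pTA962 focus, and they clear within 12 hours of regrowth.

So I need pUE001, with no tryptophan at any stage and with 0.45 mM uracil and 0.16 mM thymidine. Before treatment, it needs 12 to 18 hours in fresh medium. The remaining rings will be weak, so I will choose fixed settings sensitive enough for them, with headroom for bright spots, and measure background in supplemented plasmid-free cells. My figure will show spot brightness, size and count beside the fraction of affected cells, with rings scored apart.

I will split the culture into low-salt and mock treatments only after that regrowth.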